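Semi-denaturing gels serve to size protein aggregates, including those carried in vesicles. Because only detergent-resistant assemblies survive, and small ones separate badly, two preparations can give matching lanes while holding very different populations of small clusters.

Antithrombin is used to reveal 3-O-sulfate on the sugar polymer heparan sulfate, yet binds just a subset of the motifs bearing it. Cells can lose all staining and keep most of the modification. In both cases, a subset is mistaken for the whole.

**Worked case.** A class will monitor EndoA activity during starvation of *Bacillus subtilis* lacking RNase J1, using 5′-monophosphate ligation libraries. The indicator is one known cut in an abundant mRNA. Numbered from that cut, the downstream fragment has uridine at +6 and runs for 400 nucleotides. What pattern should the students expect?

Here too, the measurement samples one class of molecule and leaves the others uncounted. Ligation filters the RNA as detergent filters aggregates, and EndoA's fresh 5′-hydroxyl ends resemble the motifs that antithrombin ignores. Students watching +1 would judge the enzyme idle.

Neither comparison predicts what happens next. In this strain, an unidentified activity removes two nucleotides and leaves a monophosphate, producing a peak at +3. Trimming can recur, and a pyrimidine at +6 is associated with shifts of both 2 and 4 nt. Expect a nearly empty +1, a clear +3 and probably a +5. Score these as one cut, and include an EndoA deletion, in which both peaks should disappear.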